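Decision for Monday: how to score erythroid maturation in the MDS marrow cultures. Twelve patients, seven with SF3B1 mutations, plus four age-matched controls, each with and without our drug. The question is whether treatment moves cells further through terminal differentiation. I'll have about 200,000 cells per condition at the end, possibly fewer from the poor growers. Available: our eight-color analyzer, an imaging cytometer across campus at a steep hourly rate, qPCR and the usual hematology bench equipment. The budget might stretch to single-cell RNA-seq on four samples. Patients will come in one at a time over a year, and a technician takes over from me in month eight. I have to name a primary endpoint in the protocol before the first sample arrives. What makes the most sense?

I'll use a blinded 200-cell differential on May-Grünwald-Giemsa cytospins, with the primary endpoint being the percentage of erythroblasts that are orthochromatic, compared between drug and vehicle for each patient on one fixed day. Flow is easier to hand over, but CD49d and CD71 can fall without maturation in heme-deficient, iron-loaded erythroblasts. That may also apply in MDS, particularly with SF3B1 mutations, so a drug affecting heme or iron could mimic or mask a response.

1. Before Monday, I'll specify the harvest day, provisionally day 14, and staging criteria based on nuclear condensation and cell size, since poor hemoglobinization alters cytoplasmic color. For flow, I'll require 2,000 erythroid events and lock the gates on normal cultures before the first patient.
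2. The panel will be CD235a, band 3, CD49d, CD71, a viability dye and a cell-permeant DNA dye. Counting beads, combined with the differential, will show whether late cells really increase, since killing early cells would also raise their percentage.
3. Two cytospins get 25,000 cells each, flow gets 100,000, and the remainder becomes an RNA pellet. For poor growers, cytospins take priority.
4. Secondary endpoints will be the band 3 high, CD49d low fraction of live, nucleated CD235a-positive cells, late erythroblast yield per input cell, enucleation and ring sideroblasts on Perls stain.
5. I'll analyze paired differences across the twelve patients, reporting the effect with its confidence interval and all culture failures. The SF3B1 comparison stays exploratory at seven versus five, and the controls provide a reference.
6. To limit drift, I'll use bead-based target settings, reserve antibody lots and stain a frozen reference aliquot with every run. The technician will run two or three samples alongside me before month eight.

Dysplasia makes morphology imperfect too, so two readers will score coded slides against reference images. I'll check flow against the slides in both arms and report any disagreement. Imaging cytometry would be worth the fee only if manual scoring proved inconsistent, and bulk qPCR can't separate maturation from altered expression. Single-cell RNA-seq would cover just two treated pairs, so I'll bank spare starting cells and use it for mechanism once I know who responds.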